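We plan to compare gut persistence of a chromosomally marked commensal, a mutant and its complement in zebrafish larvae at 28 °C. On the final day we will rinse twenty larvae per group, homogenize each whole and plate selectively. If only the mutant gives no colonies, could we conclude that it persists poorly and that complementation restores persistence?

Blank plates invite caution when detection depends on a further biological step, because genuine positives can fail that step. T cells, for example, can recognize normal cells while making almost no TNFα, probably because cytokine production needs a stronger stimulus. In mice, the further step is shedding: strains missing from feces for weeks can persist internally, so colonization and rescue require plating gut segments from every animal.

Your bacteria have no exit to make. The entire gut goes into the homogenate, so nothing depends on their being shed.

Read the counts normally. Report CFU per larva and the fraction positive, state that the mutant was below your detection limit, and compare the complement with both other strains. That result would support a colonization defect rescued by the gene, and specifically a persistence defect if early counts show that all three strains established comparably.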